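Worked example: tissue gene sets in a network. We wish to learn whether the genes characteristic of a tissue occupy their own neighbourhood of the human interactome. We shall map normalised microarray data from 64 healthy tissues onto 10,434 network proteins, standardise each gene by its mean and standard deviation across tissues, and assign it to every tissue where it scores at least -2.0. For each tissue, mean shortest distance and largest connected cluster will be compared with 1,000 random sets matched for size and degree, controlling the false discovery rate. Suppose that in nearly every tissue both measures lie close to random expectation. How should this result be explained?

Let's first work out who gets into each set. A score of at least -2.0 admits every gene except those unusually low in that tissue. If the standardised values are roughly normal, that is about 98% of genes, or around 10,200 of our 10,434 proteins. Even a gene expressed only in liver will usually be assigned to every tissue, because its values elsewhere sit just slightly below its mean.

We might treat this as the usual worry about an arbitrary cutoff, where a modest change would alter the details. Here the effect is much larger, because the cutoff removes the distinction we wanted to study. Each tissue set is nearly the whole network, and a truly characteristic group of a few hundred genes would be buried within it.

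Does matching the random sets for size and degree rescue us? It removes those two biases, but it also makes each random set nearly the whole network. Two sets of that size must share all but a few hundred members. Both will have almost the network's overall mean distance, and both will contain almost its entire giant component. Any small departure would reflect the few excluded, under-expressed genes. More permutations and false discovery control cannot restore the missing contrast, and we would expect this result whether or not tissue neighbourhoods exist.

We should therefore explain the near-random result as a consequence of the inclusion rule, and draw no conclusion about whether tissue genes cluster. We should print the set sizes and overlaps to confirm this, and check whether the minus sign was a mistake. Then we can rerun with a positive threshold, such as +1 or +2, which would give very roughly 1,650 or 240 genes per tissue under normality, and rebuild the matched random sets. Only that comparison addresses our question.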